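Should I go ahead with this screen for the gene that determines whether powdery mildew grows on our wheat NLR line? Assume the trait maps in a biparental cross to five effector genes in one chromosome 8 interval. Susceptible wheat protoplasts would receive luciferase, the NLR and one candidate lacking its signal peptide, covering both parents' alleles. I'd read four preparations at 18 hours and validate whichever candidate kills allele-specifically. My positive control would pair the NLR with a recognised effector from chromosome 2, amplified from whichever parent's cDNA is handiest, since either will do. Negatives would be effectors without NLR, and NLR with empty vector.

The positive control says something about the cross. If either parent's cDNA supplies a recognised chromosome 2 effector, then both parents carry and express something this NLR detects. Yet growth on the NLR line segregates, and it maps to chromosome 8. The virulent progeny must therefore be growing despite inheriting an effector that ought to trigger resistance, and the chromosome 8 gene has to explain how.

A second recognised effector would explain this poorly, because losing it would leave the chromosome 2 trigger in place. It is possible that the chromosome 2 protein is recognised only when overexpressed and matters little during infection, which would leave room for a conventional avirulence gene in your interval. But taking its recognition at face value, the simpler explanation is that chromosome 8 encodes a suppressor, with the active allele coming from the virulent parent.

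Your screen would miss that gene while every control behaved. The positive pair would kill, the negatives would stay bright, and all ten candidate alleles would stay bright too, because a suppressor paired only with the NLR has no response to suppress. You might then blame the mapping or annotation with the right gene already cloned. Removing signal peptides is appropriate for proteins acting inside the host cell, and four preparations read at 18 hours should reveal a strong effect. General toxicity is covered by the effectors without NLR. The weakness is that no well combines a candidate with an activated receptor.

Run it as a suppression screen instead. Give the protoplasts luciferase, the NLR, the chromosome 2 effector and each candidate allele, and compare against the same mixture with empty vector replacing the candidate. First titrate the chromosome 2 plasmid and use the lowest dose that gives clear, reproducible killing, since an excess could overwhelm real suppression. Keep your original NLR plus candidate wells alongside, as they use the same constructs and cover direct recognition. Prioritise for validation the candidate whose virulent-parent allele restores luminescence.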